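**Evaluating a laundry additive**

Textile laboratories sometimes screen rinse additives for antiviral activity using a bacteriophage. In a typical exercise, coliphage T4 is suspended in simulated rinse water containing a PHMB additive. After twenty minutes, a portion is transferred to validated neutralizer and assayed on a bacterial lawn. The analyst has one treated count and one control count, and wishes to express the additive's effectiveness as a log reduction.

Two counts are insufficient. PHMB can bind intact phages into clusters that each register once, exaggerating inactivation despite proper neutralization. Because evidence covers few phages, examine each case directly.

Assay several exposure times at successive tenfold dilutions. Counts should drop tenfold per step, and titers should never rise by more than the control varies. Repeated violations suggest aggregation and make inactivation unquantifiable, so report minimum survival instead, using the highest well-supported titer at or beyond twenty minutes. Even orderly results establish only a loss of plaque-forming units; demonstrating destruction calls for electron microscopy.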